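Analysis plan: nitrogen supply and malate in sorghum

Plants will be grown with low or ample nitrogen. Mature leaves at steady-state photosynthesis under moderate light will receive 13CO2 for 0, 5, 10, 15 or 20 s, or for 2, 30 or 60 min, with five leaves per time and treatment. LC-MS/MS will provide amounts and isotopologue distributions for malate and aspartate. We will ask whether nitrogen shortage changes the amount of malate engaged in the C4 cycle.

**Primary estimate.** Within each treatment, we will regress unlabelled malate (m0, %) on aspartate m0 (%), using individual leaves from 0–20 s. With intercept a, the active percentage will be 100 − a, reported with its confidence interval. The active amount will be total malate × (100 − a)/100.

**Rationale.** Late labelling can include slowly labelled malate unrelated to photosynthesis, so a nitrogen effect on the plateau need not involve the C4 cycle. Aspartate shares malate's oaxaloacetate source and is nearly all active, so extrapolating to its complete labelling estimates the fast pool.

**Diagnostics.** Aspartate m0 should decline in one phase to below roughly 10–20% by two minutes. We will examine residuals and shorten the fitting window if they show curvature.

**Secondary estimate.** We will report 100 minus malate m0 at 30–60 min as an upper bound. Because evidence across laboratories is inconsistent and the excess may be slight, we will compare the estimates in each treatment without assuming a conversion factor.

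**Limitations.** Slower turnover of active malate would bias the primary estimate downwards, whereas inactive aspartate would bias it upwards.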